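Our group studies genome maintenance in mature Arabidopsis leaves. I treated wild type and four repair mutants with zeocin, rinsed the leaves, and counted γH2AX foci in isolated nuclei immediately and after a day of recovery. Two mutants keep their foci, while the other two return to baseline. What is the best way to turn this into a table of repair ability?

Measure the broken DNA itself in all five genotypes, especially the two mutants that look recovered. A mutant can lose its γH2AX signal while retaining breaks, which could invert your table. Evidence for this is limited and may not extend to plants, so check directly. Run neutral comets on leaf nuclei at the same dose and times, in at least three independent experiments. Rank by treated minus mock mean tail moment at 24 hours, and divide by the initial excess for the fraction remaining. Persistent tails outweigh vanished foci.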